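When labelled fat fails to pass between cells separated by a fine porous membrane, a hasty reader concludes that the cells must touch. Yet unfiltered medium from the donors can deliver it, possibly because it travels in packages too large for the pores.

An antibiotic can be misjudged similarly. Tested against bacteria inside tubing implanted under a mouse's skin, it may seem useless, probably because tissue plugs the tube. Splitting the tubing lengthwise can reveal its activity. In both cases, something supplied may never arrive.

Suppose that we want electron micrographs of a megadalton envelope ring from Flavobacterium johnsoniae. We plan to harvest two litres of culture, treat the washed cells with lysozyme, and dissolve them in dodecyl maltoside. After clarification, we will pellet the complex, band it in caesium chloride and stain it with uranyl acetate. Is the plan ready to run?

Here too an agent must cross an obstacle, and whatever lies sheltered behind it tends to escape treatment. Lysozyme is the drug, the outer membrane is the tubing, and the peptidoglycan wall is the intended recipient. The consequence is peculiar to this system: surviving scraps of wall probably tie OmpA-like proteins into large particles, which accompany the ring through both pellet and gradient. A well-expressed complex could look scarce among them.

The plan therefore needs reordering, so that the wall is digested once exposed. Lyse with 1% dodecyl maltoside, clarify, and spin at 140,000 × g for 40 minutes. Resuspend the pellet in Tris buffer containing the same detergent, 500 mM NaCl, protease inhibitors, 5 mM EDTA and 0.5 mg/mL lysozyme. After 15 minutes at 37 °C, pellet again. The freed proteins should stay in the supernatant, so take only the pellet to the gradient.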